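A change meant to abolish an activity often just reduces it. Today's reading was on the yeast proteasome, whose cap grips its core through short tails. Clipping one residue from the Rpt2 tail ought to disable it, yet the complex stays apparently stable under challenge, possibly because the stump still makes contact. Only removing all three docking residues reveals the tail's contribution.

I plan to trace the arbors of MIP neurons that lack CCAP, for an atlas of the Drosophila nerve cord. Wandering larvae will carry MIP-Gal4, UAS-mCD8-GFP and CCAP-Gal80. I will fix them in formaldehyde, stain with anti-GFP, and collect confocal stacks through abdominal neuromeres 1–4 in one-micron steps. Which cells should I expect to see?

Gal80 is my clipped residue, an intervention that I am counting as complete removal. Any Gal4 still working corresponds to the stump, and antibody staining will amplify its product. So I could see CCAP cells among the intended ones, and enter their branches in the atlas under the wrong identity.

The analogy can't tell me which line leaks, but that much is known. CCAP-Gal80 leaves MIP-Gal4 reporter expression in these very segments, probably through a shortfall of Gal80, whereas Burs-Gal80 and Pburs-Gal80 suppress it. The same cells make bursicon, and its promoters serve better here. I will use Pburs-Gal80, the narrower line, and co-stain for CCAP, checking that peptide-positive cells lack GFP before I trace. I will also follow each arbor to its cell body, since the bursicon-negative CCAP cells in neuromeres 8–9 should stay labelled.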